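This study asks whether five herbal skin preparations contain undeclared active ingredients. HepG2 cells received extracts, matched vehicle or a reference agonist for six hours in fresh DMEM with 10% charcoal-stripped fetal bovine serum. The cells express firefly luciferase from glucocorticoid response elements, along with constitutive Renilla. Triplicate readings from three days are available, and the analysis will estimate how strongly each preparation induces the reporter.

Fresh DMEM can itself strongly activate the aryl hydrocarbon receptor, and fetal serum damps that activity erratically, which is why short assays of that receptor are better run in saline or pure adult human serum. Our construct reports on the glucocorticoid receptor, so that reason for replacing the medium does not apply. We will analyze the plates as collected. Each firefly reading will be divided by its Renilla reading, then by the mean vehicle ratio on that plate. We will summarize fold induction across the three days, treating days as independent replicates.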